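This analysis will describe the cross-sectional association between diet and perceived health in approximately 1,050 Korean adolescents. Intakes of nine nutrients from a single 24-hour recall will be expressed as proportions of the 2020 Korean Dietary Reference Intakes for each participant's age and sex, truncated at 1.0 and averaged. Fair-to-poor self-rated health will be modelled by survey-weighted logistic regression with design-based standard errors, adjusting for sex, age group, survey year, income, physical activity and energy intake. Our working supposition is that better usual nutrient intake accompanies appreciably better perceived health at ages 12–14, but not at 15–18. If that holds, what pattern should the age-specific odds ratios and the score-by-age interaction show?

An adolescent's body responds to months of eating, buffered by nutrient stores, whereas the recall captures one day that may include a skipped breakfast or a party. The score is therefore a noisy measure of the state you care about, and a real association will probably be weakened. To erase or reverse your age contrast, though, younger participants' recalls would have to carry almost no information about usual intake. They may report somewhat less accurately, but that much loss is unlikely.

On turning 15, the same adolescent is scored against different recommendations without any abrupt physiological change, so I also considered whether using the 2020 values instead of the 2025 revision matters. Changing one recommendation by 10% moves a nine-nutrient average by roughly 0.01 at most, and in the same direction for peers below the cap. Your age groups also match the reference bands. Rankings within each group would barely move, making a manufactured or hidden contrast implausible.

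If your supposition holds, expect an odds ratio for fair-to-poor health below 1 per 0.1 increase in score at ages 12–14, and one near 1, with an interval probably spanning it, at 15–18. With the younger group as reference, the interaction odds ratio should exceed 1. For illustration, age-specific values of 0.75 and 1.00 give an interaction of 1.33. With about 500 per group, that ratio would need to reach roughly 1.2–1.3 to be significant, so a smaller real difference could be missed. Judge the contrast from the interaction estimate and its interval.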